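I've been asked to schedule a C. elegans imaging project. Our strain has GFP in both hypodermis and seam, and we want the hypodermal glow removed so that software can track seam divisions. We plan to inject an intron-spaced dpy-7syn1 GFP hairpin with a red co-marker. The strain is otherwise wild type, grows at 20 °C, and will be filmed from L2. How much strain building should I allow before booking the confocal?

The timetable depends on whether something made in one compartment will act in the next. Where transport is possible, it's easy to budget as though it were certain, yet contact alone says little about the effect on a neighbour.

If I assume that systemic RNAi will carry this hairpin's effect into the seam, I'll predict blank movies and add weeks of crosses to a transport mutant. Those weeks could be wasted. This kind of hairpin, apparently with this very promoter variant, can strongly silence hypodermal GFP while the seam stays bright. That's unexplained and only qualitative, and other labs do find spread from other tissues, so I need an early checkpoint.

I'll keep dpy-7syn1, because native dpy-7 is weakly active in the dividing seam cells we want to film. I'll allow about two weeks to establish lines in our present strain, then one session to compare red carriers with non-carrier siblings at the filming stages, fixing each tissue's exposure on the siblings. If the seam holds up, filming starts straight afterwards. A sid-1 cross goes on the calendar only if it dims.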